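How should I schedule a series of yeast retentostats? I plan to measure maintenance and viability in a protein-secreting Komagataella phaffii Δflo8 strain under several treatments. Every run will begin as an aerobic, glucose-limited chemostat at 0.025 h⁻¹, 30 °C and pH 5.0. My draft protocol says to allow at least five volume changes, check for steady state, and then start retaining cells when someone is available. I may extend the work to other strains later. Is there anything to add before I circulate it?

Add an end date for the chemostat. With this strain and dilution rate, a hold of 18 days instead of 12 nearly doubles maintenance in the subsequent retentostat, meaning the glucose cells use just to stay alive. Viability and biomass yield drop too. Both holds satisfy your draft, because the five-volume rule concerns replacing medium and cannot promise that the cells have stopped changing. The difference is only about five doublings, so counting generations offers no comfort either.

I would rewrite the protocol this way.

1. Fix the switch date before you inoculate, at about 12 days of chemostat operation, and make sure someone will be there. Volume changes equal dilution rate multiplied by time, so you will have 0.025 × 288 hours = 7.2. Under your conditions, viability then stays high for four weeks of retention. Twelve days is a timing known to work, rather than an established optimum or cutoff.

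2. Confirm steady state as that date approaches, and switch on schedule.

3. Give all treatments the same chemostat duration. Otherwise you could credit a treatment with something that came from culture history. Do not achieve the match by making everyone wait for the slowest run, since that could leave the whole series with high maintenance.

4. Log the real duration, and analyze any run that slips separately.

5. For your later strains, the effect is not established, so assume neither the same penalty nor a harmless wait. Switch soon after steady state is confirmed, at a fixed duration. If long or varying holds are unavoidable, compare your longest hold with a prompt switch, in replicate. Stagger inoculation from one cell bank so both groups switch on the same day with the same medium lot. Fit maintenance from viable biomass accumulation, and judge the differences in maintenance and viability against the spread between replicates.

For the present series, replace "when someone is available" with "on chemostat day 12" and circulate it.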